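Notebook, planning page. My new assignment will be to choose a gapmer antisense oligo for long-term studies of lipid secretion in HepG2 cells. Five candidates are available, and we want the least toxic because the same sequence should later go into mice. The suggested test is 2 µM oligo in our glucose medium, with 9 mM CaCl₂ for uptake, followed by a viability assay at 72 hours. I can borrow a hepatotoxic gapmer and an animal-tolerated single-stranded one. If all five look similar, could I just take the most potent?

I could only do that if the assay can tell harmful oligos from tolerated ones, and the sugar gives me a reason to ask. In Huh-7 hepatoma cells given calcium for uptake, one locked nucleic acid gapmer whose liver-targeted form injures mice causes markedly less death in glucose than in galactose. The glucose cultures respond, but weakly. My cells and sequences are different, so I don't know that they will do this. If they do, five similar readings could conceal a bad choice.

One plate with the borrowed controls will tell me which medium to use. I'll make glucose-free medium with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, and a glucose version that matches in everything else. Calcium has to be equal, or I would be changing delivery along with the sugar.

Each medium needs replicate wells with no oligo, with 2 µM toxic control and with 2 µM tolerated control, plus wells without cells. I mustn't skip the tolerated oligo. A medium in which every gapmer kills would be no help in choosing among five.

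I'll keep the 72-hour reading. In Huh-7, that gapmer needs roughly three days to cause cell loss, so a clean plate the next morning wouldn't reassure me.

For each medium I'll calculate (treated − blank)/(untreated − blank) from its own wells. Using glucose controls for galactose wells would mix up growth and toxicity.

Two outcomes would send me back to setup. If untreated or tolerated cells do poorly, I'll adjust the medium, calcium or dose. If the toxic control spares cells in both media, I'll verify uptake and expose them longer.

After that, the choice is simple. If glucose separates the controls at least as well, I'll compare my five there. If galactose separates them better, I'll compare them in galactose before picking one.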